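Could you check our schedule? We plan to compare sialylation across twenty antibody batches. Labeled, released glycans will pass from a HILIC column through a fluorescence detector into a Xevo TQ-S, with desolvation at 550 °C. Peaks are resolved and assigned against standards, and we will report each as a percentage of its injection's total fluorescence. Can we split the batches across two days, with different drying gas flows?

Most people would worry about day-to-day sensitivity, but that cancels in percentages taken within one injection.

The subtler issue is that labile molecules enter a harsh environment, where they can become other forms that get attributed to the sample. Proteins made in cell lysate, for instance, can acquire phosphates that bias a later degradation assay. When glycopeptides are quantified on your spectrometer, desolvation heat, gas flow and, less strongly, capillary voltage drive sialic acid loss that a cone ramp can miss. Changing the gas could then create a false batch difference.

However, the alteration has to precede the measurement. Your numbers are recorded by fluorescence before the glycans reach the source, so nothing that happens there can change them. Split the batches across the two days and integrate the fluorescence peaks as usual.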